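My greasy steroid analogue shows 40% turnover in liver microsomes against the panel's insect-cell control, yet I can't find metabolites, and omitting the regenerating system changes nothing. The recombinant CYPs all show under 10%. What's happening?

Your 40% is most likely a recovery difference caused by a mismatched control. Non-metabolic loss of a greasy compound can differ enough between preparations to create all of it, even in glass at equal protein. The insect-cell control is a closer match for the recombinant CYPs, which show little loss, and turnover that needs no NADPH is very unlikely to be P450 metabolism. Report parent recovered, and don't quote the 40% as turnover, even provisionally.

Rerun the liver microsomes, sampling at 0, 15, 30 and 60 minutes, with and without NADPH. Percent NADPH-dependent depletion is 100 × (parent without NADPH − parent with NADPH) / starting parent. If that falls within replicate scatter, call it unresolved. Include a microsome-free blank, heat-inactivated liver microsomes at the same protein concentration and a blank extract spiked after extraction. A deficit at time zero against the amount added means poor recovery or, if the spiked extract is also low, ion suppression.

To improve recovery, use about 0.25 mg/mL protein and glass or low-binding tubes. Quench whole incubations with three or four volumes of acetonitrile containing internal standard, and vortex hard before spinning, so you recover compound from the walls too. If recovery stays poor, try MTBE extraction. Ion suppression usually yields to dilution or a longer gradient.

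If loss grows with time and disappears after heating, consider hydrolysis, particularly if your analogue has an ester. Try an esterase inhibitor such as BNPP at 100 µM, and look for the hydrolysis product in both ion modes, since steroids can ionise poorly.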